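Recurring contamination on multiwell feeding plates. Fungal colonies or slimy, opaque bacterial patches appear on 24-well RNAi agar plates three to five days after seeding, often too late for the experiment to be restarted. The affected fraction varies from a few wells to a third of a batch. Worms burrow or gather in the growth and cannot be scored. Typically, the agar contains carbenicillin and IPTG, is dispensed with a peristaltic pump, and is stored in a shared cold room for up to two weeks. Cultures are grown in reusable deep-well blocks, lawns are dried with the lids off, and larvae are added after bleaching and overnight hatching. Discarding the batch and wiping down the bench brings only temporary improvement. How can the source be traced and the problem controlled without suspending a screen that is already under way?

Keep the screen running and add sentinel plates to each batch. There are probably two sources: reusable blocks or pump tubing for the slime, and open drying or cold room storage for the fungi.

For sentinels, use hand-poured and pumped plates kept closed, a stored plate, one dried open without seeding, one given sterile medium incubated in a block, and seeded plates with and without worms. Incubate for a week at assay temperature, with duplicates at 25 to 30°C for earlier warning. The first step that produces growth identifies a source. Contamination that follows particular clones implicates the library stock, so restreak those on carbenicillin and tetracycline.

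Make the likely fixes immediately. Wash blocks before autoclaving, or use disposables, and autoclave the whole pump line before each pour, flushing it with hot water afterwards. Dry lawns in a laminar flow hood. Store plates in clean, sealed plastic boxes away from cardboard, ideally for under a week. Hatch larvae in fresh sterile M9 and spot some on LB, since one dirty suspension can spoil many wells.

If fungi persist, add nystatin after checking that your control phenotypes are unchanged. Until batches are clean, run duplicates from separate pours, discard mouldy plates unopened and roll lost clones into the next run.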